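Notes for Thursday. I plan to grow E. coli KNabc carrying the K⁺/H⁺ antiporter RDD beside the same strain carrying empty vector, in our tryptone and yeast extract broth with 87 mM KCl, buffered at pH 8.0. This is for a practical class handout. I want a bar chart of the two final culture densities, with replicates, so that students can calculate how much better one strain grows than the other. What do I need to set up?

The medium deserves a moment's thought. With 87 mM KCl at pH 8.0, KNabc grows even without a cloned K⁺/H⁺ antiporter. That causes trouble when I need to sort unknown genes by growth or no growth, since the negatives turn cloudy too. Going up to pH 8.5 stops them, but can also stop a real positive. For that sort of job I would leave out the KCl and stay at pH 8.0.

But what I want on Thursday is a difference of degree between a known antiporter and its empty vector. RDD cells still grow better in the KCl broth, and nobody is going to accept or reject a gene according to whether a tube stays clear. A vector culture that grows simply gives the students their baseline. The usual broth suits the job, so these are my steps.

1. Make one batch of 1.0% tryptone, 0.5% yeast extract and 87 mM KCl, with 100 mM HEPES–Tris at pH 8.0 and the plasmid's antibiotic. Add no NaCl.
2. Start three precultures of each strain from separate colonies, at pH 7.0.
3. Grow them to an OD600 of 1.0, so that neither strain gets a head start.
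4. Inoculate the alkaline broth at 1%, using matching tubes and volumes. Keep one tube uninoculated as the blank.
5. Shake everything together at 37 °C for 24 hours.
6. Read OD600, diluting any sample that is beyond the instrument's linear range.
7. Plot each strain's mean with the individual readings, and leave the ratio for the students to work out.

I expect growth in both sets of tubes, with RDD ahead. The caption should describe this as growth relative to empty vector and give the pH and KCl concentration. I'll make the broth on Wednesday, with the KCl in it as usual.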